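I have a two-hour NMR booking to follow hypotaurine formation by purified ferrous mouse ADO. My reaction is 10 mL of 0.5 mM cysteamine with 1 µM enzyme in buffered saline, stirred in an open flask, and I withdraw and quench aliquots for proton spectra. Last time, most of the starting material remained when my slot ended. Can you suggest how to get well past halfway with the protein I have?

Your aqueous medium is probably the main limitation. Mouse ADO handles dilute cysteamine about seven times faster in 55% glycerol, which seems to steer the substrate into productive attachment through both amine and thiolate. Expect the half-life to drop from between two and three hours to under half an hour.

Combine 6.88 mL of 80% glycerol, 0.40 mL of 0.5 M HEPES at pH 8 and 0.50 mL of 1 M NaCl. Add water so the finished reaction will be 10 mL, correcting for glycerol in your protein. Equilibrate with air at 25 °C, add ADO, and initiate with fresh cysteamine. Maintain gentle aeration, because oxygen enters viscous liquid slowly.

Glycerol broadens lines and adds large signals, so dilute the aliquots and consider deuterated glycerol. Cutting back to a few percent would surrender nearly all the benefit. Sucrose, PEG-200 and albumin are no alternative, as each inhibits.

This activation is not widely replicated. Before your booking, try small reactions at 0, 40 and 55% alongside enzyme-free blanks, and confirm that hypotaurine is quantifiable. Use equal glycerol in any spectra you overlay.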